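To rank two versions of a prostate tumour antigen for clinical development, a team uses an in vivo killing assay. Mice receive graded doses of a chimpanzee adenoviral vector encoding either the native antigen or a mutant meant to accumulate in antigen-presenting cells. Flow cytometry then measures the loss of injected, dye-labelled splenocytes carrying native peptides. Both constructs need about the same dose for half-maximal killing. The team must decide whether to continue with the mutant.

Question 1: Do matching half-maximal doses show that the antigens are equivalent?

They support equivalence only for this vector in mice. Killing may fall with dose because fewer cells are transduced, while each still makes enough antigen to hide a design difference. This mechanism remains a hypothesis with little evidence behind it, so an independent comparison is needed.

Question 2: What should the team run next?

They should deliver both antigens as mRNA in lipid nanoparticles, starting at 1.5 µg intramuscularly for prime and boost, with roughly ten mice per group. A pilot should place native-antigen killing above background but well below that from a full adenoviral dose. Because mouse cells may miss a human effect, they should also transduce monocyte-derived dendritic cells from about six donors with each vector, measuring antigen and viability at 48 hours.

Question 3: What settles the decision?

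A properly folded mutant stays if it reproducibly wins a sensitive comparison without losing in the intended vector. It goes if the confidence intervals exclude a worthwhile advantage. Tumour protection requires its own test.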